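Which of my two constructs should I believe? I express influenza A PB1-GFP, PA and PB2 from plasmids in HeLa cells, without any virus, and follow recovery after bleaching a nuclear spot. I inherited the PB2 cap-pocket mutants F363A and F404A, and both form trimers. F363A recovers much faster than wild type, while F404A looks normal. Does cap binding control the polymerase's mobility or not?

Neither settles it yet. F363A assembles but loses most RNA polymerase II association, which may partly explain its roughly fourfold faster movement. Purify your trimers through PB1, blot for endogenous serine-5-phosphorylated polymerase II, and compare signal per recovered complex with wild type across replicates.

F404A keeps that association, but labs disagree on whether it lacks cap-dependent activity. Test your construct for both direct cap binding and cap-dependent transcription. If both are gone and polymerase II binding remains, its normal mobility suggests that cap binding is not a major determinant.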